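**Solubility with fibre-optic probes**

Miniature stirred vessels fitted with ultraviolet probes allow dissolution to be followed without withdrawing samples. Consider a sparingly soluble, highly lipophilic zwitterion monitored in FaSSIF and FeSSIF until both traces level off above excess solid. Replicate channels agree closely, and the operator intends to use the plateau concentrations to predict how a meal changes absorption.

A precise plateau still describes only the medium used. These fluids lack oleic acid, which may halve the fasted plateau and raise or lower the fed one according to pH. Predictions can consequently exaggerate fasted absorption and shrink the meal's effect.

Assign parallel channels to media supplemented with oleic acid/cholesterol at 0.53/0.027 mg/mL (fasted) and 6.5/0.72 mg/mL (fed), calibrating in each. Compare fasted plateaus at pH 6.5 and fed plateaus at pH 5, 6.5 and 7. Calculate micellar partition coefficients independently for the ordinary and supplemented pairs. The effect's generality is uncertain, so judge both resulting simulations against fasted clinical data.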